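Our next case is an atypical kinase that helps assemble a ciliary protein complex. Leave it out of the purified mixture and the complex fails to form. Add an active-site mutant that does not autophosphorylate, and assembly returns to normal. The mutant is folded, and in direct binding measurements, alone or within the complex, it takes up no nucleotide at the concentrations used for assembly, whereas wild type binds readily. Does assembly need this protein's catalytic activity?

An autophosphorylation assay can miss an enzyme that splits a single ATP and hangs on to the pieces. That is why rescue by a so-called dead kinase sometimes misleads us. If the mutant still loads ATP, and each complex needs just one reaction, the chemistry may have happened without our seeing it.

Now look at what we know about this protein. It does not bind nucleotide, even inside the complex and at the working concentration. The wild-type control tells us that the measurement would have detected binding. A protein that never takes up ATP cannot split it even once, so we have no trapped products to hunt for.

We can therefore read this rescue in the ordinary way. Calculate the fraction assembled with no kinase, with wild type and with mutant, using equal protein amounts and equal times. The mutant restores assembly, so its catalytic activity is dispensable for this step under these conditions. Indeed, so is its nucleotide binding, and a structural role is the natural interpretation.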